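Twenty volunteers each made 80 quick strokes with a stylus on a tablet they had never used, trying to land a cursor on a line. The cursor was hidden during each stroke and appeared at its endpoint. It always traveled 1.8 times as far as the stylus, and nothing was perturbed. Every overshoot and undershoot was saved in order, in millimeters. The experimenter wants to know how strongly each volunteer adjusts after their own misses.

**1. The cursor gain was new to everyone. Why does that matter?**

The first strokes mainly reflect learning that gain. Their large, same-signed errors dominate a regression over all 80 trials and pull the rate down, so it depends on how wrong the volunteer's first guess was.

**2. Which strokes should be analyzed?**

Find each person's steady state. Fit an intercept-only bisquare regression to the last ten errors, and record the 95% confidence interval width, 2·t(0.975, n−1)·SE, where n counts trials and SE is the robust mean's standard error. Add one earlier trial and refit, continuing back to the first. Keep the window with the narrowest interval. Plot it to confirm that errors are flat and near zero, because the rule returns a window even if learning never ended.

**3. How is the rate obtained and interpreted?**

Within that window, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. Report −b1, its interval and the trials used. Treat it as an index and compare it with shuffled steady-state errors, since independent noise alone gives about one.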